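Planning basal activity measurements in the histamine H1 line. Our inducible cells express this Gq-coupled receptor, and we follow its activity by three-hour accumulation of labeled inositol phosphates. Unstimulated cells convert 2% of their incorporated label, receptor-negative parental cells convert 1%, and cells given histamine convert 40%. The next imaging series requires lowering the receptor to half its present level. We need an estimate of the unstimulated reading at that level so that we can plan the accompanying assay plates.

1. Subtract background and scale the remainder in proportion to receptor. The receptor contributes one percentage point, so halving it predicts a total reading of 1% + 0.5 × 1% = 1.5%. Background stays fixed because it does not depend on the receptor.

2. Record why proportional scaling applies. It fails when a strongly constitutive receptor, such as US28, appears to push the pathway near its ceiling without ligand. About half the signal can then survive a tenfold loss of protein. Here, histamine raises the net signal roughly fortyfold, so basal activity uses very little of the available G protein, phospholipase C and labeled substrate. No saturation correction is needed.

3. Confirm the twofold reduction against a lysate dilution series, because the prediction depends on the expression you actually achieve.

4. Include parental cells and several replicates on each plate. The expected reading is only half a percentage point above background, so precision is your main concern.

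5. Apply this estimate only to unstimulated wells, since the histamine response may have spare receptors.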